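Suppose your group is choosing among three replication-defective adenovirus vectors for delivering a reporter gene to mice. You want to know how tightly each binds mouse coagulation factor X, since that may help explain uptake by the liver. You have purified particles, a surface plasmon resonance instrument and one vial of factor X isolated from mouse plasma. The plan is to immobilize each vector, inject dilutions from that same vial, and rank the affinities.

The words to notice are "isolated from mouse plasma." Such factor X can carry traces of its active form, the protease Xa, which disturbs measurements on some adenovirus types while sparing others. Sharing a vial therefore doesn't guarantee a fair ranking, however well it repeats. A gel can miss the contaminant, and size exclusion barely separates it.

So treat the protein for all three vectors. Add the covalent inhibitor GGACK to 125 µM and leave it on ice for 30 minutes. That blocks Xa's active site and leaves alone the Gla domain, through which factor X binds hexon. Then dialyze protein and vectors separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, to clear free inhibitor and match buffers.

Now measure concentration at 280 nm, using the mouse protein's extinction coefficient. Make running buffer from fresh dialysis buffer plus 0.1% bovine serum albumin and 0.05% polysorbate 20. In it, prepare at least four concentrations, one duplicated, bracketing the KD from a pilot run.

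Immobilize as little vector as is usable, roughly 300–5,000 response units, and inject at 50 µL/min, extending one dissociation for tight binders. Regenerate for two minutes with running buffer containing 3 mM EDTA in place of calcium and magnesium, then re-equilibrate for one minute. Subtract reference and blank signals, fit globally to a 1:1 model, and take KD = koff/kon only if the curves fit.

This precaution rests on practical observation. Capsid cleavage is an unproven explanation, and the error's size and direction are unknown. You can check by comparing inhibited and mock-treated protein on fresh surfaces of each vector. Confirm inactivation with a chromogenic Xa substrate, and if responses still drift, look into aggregation and mass transport.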